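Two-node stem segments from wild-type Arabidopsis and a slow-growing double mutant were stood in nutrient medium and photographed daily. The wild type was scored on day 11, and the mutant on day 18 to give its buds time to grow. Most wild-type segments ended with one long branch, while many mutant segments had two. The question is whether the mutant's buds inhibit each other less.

Start from how a branch gets its length. Ignoring initial size, length is roughly r × d, the growth rate times the days spent growing. The relative growth index, RGI = longer length / combined length, therefore reduces to d₁/(d₁ + d₂) for buds with equal rates.

Start dates appear nowhere in that expression. Two buds growing together for six days score 0.5. So does a bud that suppresses its neighbor for six days, stops, and leaves it to grow for six more. Such handovers are common in some genotypes, and extending the assay gives them room to happen.

The missing information is order, so recover it from the photographs. For each segment, plot top against bottom length, joining successive days. Simultaneous growth changes both coordinates, tracing a diagonal. Dominance changes one, following an axis. A handover follows an axis and then turns sharply toward the diagonal. Confirm on length-versus-time curves that the second bud started as the first slowed, then compare pattern frequencies between genotypes. The mutant's paired branches support weaker competition only if they grew together.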